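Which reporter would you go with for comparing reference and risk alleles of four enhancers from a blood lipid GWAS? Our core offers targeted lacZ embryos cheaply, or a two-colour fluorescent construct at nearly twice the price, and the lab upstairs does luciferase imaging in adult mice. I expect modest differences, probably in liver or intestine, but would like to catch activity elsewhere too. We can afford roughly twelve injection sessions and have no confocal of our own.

I'd use targeted lacZ to find where the enhancers work, and measure the allelic differences separately. It surveys the whole embryo without a confocal, and a fixed integration site makes constructs comparable. However, staining shows gained or lost domains much better than it shows a 20 or 30% change.

1. Check human liver and intestine chromatin data first, fetal and adult. Lipid enhancers may only switch on after birth, which would change the plan.
2. Compare all four pairs by dual luciferase in HepG2 and Caco-2 cells, with at least three independent transfections and two DNA preps per allele, since prep quality can mimic a modest effect.
3. Spend four sessions on the predicted stronger allele of each enhancer. Collect around E14.5, when liver and gut are more mature than at the usual E11.5. Expose the organs, slice the liver and stain at pH 7.5 to 8 beside negative littermates to control for gut background. Cut sections before calling any enhancer inactive in liver, since the organ's own colour may hide the blue. Sections also show whether the stain is in hepatocytes or erythroblasts. Embed without xylene, which can dissolve it.
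4. Put six sessions into both alleles of the best one or two, and keep two for failures. Aim for at least six to eight correctly targeted embryos per allele, scored blind. Ask the core to distinguish single from tandem insertions, because copy number can swamp your effect.
5. Freeze a piece of liver and gut from every embryo before fixing, so you can measure lacZ RNA by qPCR.

The two-colour construct is better if you narrow things to one or two enhancers with known embryonic activity, since comparing alleles within an animal removes much of the noise. A fluorescence stereoscope can be enough, but liver and gut autofluoresce, and your budget would shrink to six or seven sessions.

If the enhancers look adult-specific, or you care about diet, go upstairs. Hydrodynamic tail vein delivery of luciferase plasmids with a normalising reporter tests adult liver without using any core sessions, though it won't tell you about intestine.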